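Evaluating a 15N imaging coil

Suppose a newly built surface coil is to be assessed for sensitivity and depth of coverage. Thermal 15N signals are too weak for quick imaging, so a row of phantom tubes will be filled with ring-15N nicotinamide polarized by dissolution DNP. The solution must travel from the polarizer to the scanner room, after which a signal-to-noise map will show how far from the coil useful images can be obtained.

Fill the phantoms with basic solution. Neutral buffer can make a good coil seem dead: in one setup at least, it loses the entire ring signal en route, whereas pH 12–13 preserves it. Dissolve about 50 mg of sample in 4 mL of water containing 40 mM Tris, 0.2 g/L EDTA and roughly 0.15 M NaOH. Phantoms need no neutralization, which would waste most of the polarization. Since sites differ, compare an otherwise identical neutral transfer. Map the coil in base unless the neutral signal is usable and at least as strong.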